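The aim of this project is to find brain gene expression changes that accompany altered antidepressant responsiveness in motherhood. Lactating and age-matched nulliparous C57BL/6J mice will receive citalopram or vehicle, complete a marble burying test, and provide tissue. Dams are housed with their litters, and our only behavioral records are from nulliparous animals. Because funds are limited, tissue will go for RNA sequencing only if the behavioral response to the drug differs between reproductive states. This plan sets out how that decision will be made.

The decision will rest on dams tested apart from their litters. With pups present, dams bury about one marble in 20 in either home or novel cages. Citalopram could lower that no further in any useful sense, so we could abandon a real difference or search for genes behind a drug resistance that does not exist.

1. We will equalize litters to six and test on postpartum day 10. Every mouse will acclimate alone for 30 minutes on 5 cm of sawdust, with pups kept warm and out of earshot in another room. A blinded scorer will count how many of 20 marbles are at least two-thirds covered after 20 minutes. Separation time will be constant through tissue collection.
2. Because the supporting evidence is sparse, we will first pilot untreated dams with and without pups. The difference in means will estimate the available decrease. Our nulliparous records cannot supply it.
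3. A two-group comparison needs about 16 × (SD / expected difference)² mice per group for 80% power. Our question concerns a difference between two drug effects, so we will enter that difference and double the number per group.
4. Mice will receive vehicle or 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing. This can return separated dams to near the floor while leaving nulliparous mice unchanged, so inactivity in nulliparous mice will not justify raising the dose.
5. We will verify that vehicle dams score well above the pups-present level. Otherwise, the experiment will be declared uninformative.
6. We will model burying by state, drug, and their interaction. Significance in one state alone will not establish different responsiveness.
7. We will compare rotarod and activity measures within each state, because dams normally move less.

Sequencing will proceed if the interaction is supported and sedation does not explain it. Conclusions will concern burying during pup separation in healthy dams. They will not distinguish lactation from pregnancy or pup contact, or extend to postpartum depression.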